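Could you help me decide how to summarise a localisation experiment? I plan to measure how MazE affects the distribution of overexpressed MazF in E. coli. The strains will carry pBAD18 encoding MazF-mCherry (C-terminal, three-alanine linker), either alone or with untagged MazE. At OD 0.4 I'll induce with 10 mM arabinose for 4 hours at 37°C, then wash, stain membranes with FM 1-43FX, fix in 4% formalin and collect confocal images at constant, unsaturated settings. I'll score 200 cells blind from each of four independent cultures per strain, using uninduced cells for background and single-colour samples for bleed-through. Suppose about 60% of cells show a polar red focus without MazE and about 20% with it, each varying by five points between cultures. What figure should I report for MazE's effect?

Let's follow a cell from induction. Without MazE, active MazF cuts mRNA and growth soon stalls. With MazE, the cell probably keeps dividing and making the fusion. By four hours we may therefore be comparing different growth states and protein levels. These are consequences of supplying MazE, so they belong in its overall effect, although we can't attribute that effect solely to binding.

Next come washing and staining. MazE is unstable, so could foci reappear before fixation? We would need to lose much of an overexpressed pool, which is unlikely during a few minutes of handling and would tend to shrink the difference.

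We might also wonder whether mCherry disables MazF or blocks MazE binding. Both strains carry the same fusion, and its strong response to MazE argues against a complete loss of interaction. Reduced nuclease activity would limit extrapolation to native MazF without changing the measured contrast.

We should report that MazE reduced the proportion of cells with a polar MazF-mCherry focus by 40 percentage points, from 60% to 20%. Taking five points as the standard deviation across four cultures per strain, the standard error of the difference is about 3.5, giving a 95% confidence interval of roughly 31 to 49 points.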